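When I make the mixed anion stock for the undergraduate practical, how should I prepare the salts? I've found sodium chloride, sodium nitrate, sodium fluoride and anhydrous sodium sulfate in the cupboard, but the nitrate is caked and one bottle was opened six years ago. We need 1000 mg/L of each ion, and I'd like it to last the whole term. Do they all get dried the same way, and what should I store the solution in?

Yes, all four can be dried at 105 to 110 °C, and the stock should last the term refrigerated in HDPE or polypropylene. Avoid glass for storage, because fluoride slowly attacks it. Caking in sodium nitrate is just moisture, and six years does these salts no harm, provided they're reagent grade, white and uncontaminated.

1. Crush the nitrate in a clean mortar. Spread about 3 g of each salt in separate labelled dishes. Sodium fluoride is toxic if swallowed, so wear gloves and eye protection, avoid raising dust and keep it away from acids.

2. Dry for at least two hours, or overnight if convenient, and cool in a desiccator for 30 to 45 minutes. Give the nitrate and the old salt another hour and reweigh, repeating until they agree within about 2 mg.

3. For one litre, weigh 1.648 g of sodium chloride, 1.371 g of sodium nitrate, 2.210 g of sodium fluoride and 1.479 g of sodium sulfate. Work promptly, since the nitrate and sulfate pick up moisture.

4. Dissolve them in about 800 mL of deionised water, adding the sulfate gradually while stirring so it doesn't clump. The fluoride dissolves slowly. Make up to the mark at room temperature, mix well and transfer straight to plastic. Brief contact with a glass flask is fine.

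5. Store at about 4 °C with no preservative. Label it as 1000 mg/L nitrate ion, equivalent to 226 mg/L as nitrogen, to save confusion in the write-ups.

Split the stock among several small bottles and keep one back, so a dirty pipette can only spoil one session. Let each warm to room temperature before use, and make working dilutions weekly.

Nitrate is the likeliest to drift, through microbial growth, so compare the class stock with your reserve at midterm and replace it if it's cloudy or more than a few percent out. If any salt is discoloured or leaves a residue, use a fresh bottle or a bought standard.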